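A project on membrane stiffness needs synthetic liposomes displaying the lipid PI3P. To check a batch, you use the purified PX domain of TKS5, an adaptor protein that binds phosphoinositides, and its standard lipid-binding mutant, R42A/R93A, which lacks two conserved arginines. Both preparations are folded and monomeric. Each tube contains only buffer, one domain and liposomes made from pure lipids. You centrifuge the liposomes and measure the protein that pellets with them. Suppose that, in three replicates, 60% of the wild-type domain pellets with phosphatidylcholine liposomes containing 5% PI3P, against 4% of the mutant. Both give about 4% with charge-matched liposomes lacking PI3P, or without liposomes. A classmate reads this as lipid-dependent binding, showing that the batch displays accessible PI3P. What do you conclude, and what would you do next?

Taking away the 4% background leaves 56% of the wild-type domain associated with the liposomes and essentially none of the mutant. Is that physically reasonable? If I assume 1 mM total lipid, there is 50 µM PI3P, with roughly 25 µM facing outward in unilamellar vesicles. That comfortably accommodates a few micromolar protein, and an apparent dissociation constant near 20 µM would give about this result. Those concentrations are only illustrative, but they show that the 40% left in solution need not signal a defective batch.

Could the protein be pelleting on its own? It would then come down without liposomes, yet only 4% does. Could it be carried in the fluid trapped within the pellet? A few microlitres out of a hundred would account for a few percent, and would carry the mutant equally well.

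Electrostatic attraction deserves more thought, because removing two arginines could weaken binding to any negative surface. The mutant alone would not settle that. However, the charge-matched liposomes leave the wild type at background, so bulk charge does not explain the difference. Might those control liposomes simply sediment badly? They would have to be almost entirely lost to hide this much binding, and nothing suggests such a difference between similar phosphatidylcholine vesicles. Misfolding does not explain the mutant either, since both preparations are folded and monomeric.

In a cell, I might wonder whether these substitutions disrupt contact with a partner protein that recruits TKS5. These tubes contain one purified domain and pure lipids, so there is no partner to form that bridge. I also know, as background about TKS5, that its PX domain can recognise other phosphoinositides, including PI(3,4)P2. That would matter if I were identifying an unknown lipid, but PI3P is the only phosphoinositide put into this batch.

None of these alternatives holds up, and I am confident that my classmate is right. The binding is lipid-dependent and the batch displays accessible PI3P. I would accept it and move on to the membrane stiffness measurements.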